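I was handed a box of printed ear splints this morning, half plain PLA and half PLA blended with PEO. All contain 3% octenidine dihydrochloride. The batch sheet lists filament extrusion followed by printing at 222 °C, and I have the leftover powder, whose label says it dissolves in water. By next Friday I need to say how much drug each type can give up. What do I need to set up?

That label describes powder that never went through a nozzle. After such heating, octenidine may barely dissolve in water yet still kill bacteria, so I could wrongly blame the plastic for a flat curve.

I'll put spare powder through both heating steps and find its solubility at 37 °C in 2 wt% Tween 20, my first-choice medium. Each splint gets at least three times the volume needed to dissolve its load. The effect isn't widely documented, so I'll check with water vials too. Tween tells me what can come out, which is probably more than tissue receives.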